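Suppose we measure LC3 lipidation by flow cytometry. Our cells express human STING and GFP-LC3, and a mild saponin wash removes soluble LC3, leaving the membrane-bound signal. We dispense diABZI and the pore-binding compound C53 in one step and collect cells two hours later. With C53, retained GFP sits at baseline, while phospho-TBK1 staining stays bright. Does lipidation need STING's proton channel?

Ask yourselves where STING is, because the cytometer cannot tell you. Most lipidation happens on vesicles that STING reaches after crossing the Golgi. When C53 arrives with the agonist, STING stalls in pre-Golgi puncta, and those puncta still activate TBK1. A transport failure could therefore explain both histograms.

So give STING a head start. Fix agonist-treated cells every half hour from zero to two hours, and stain STING and GM130. Divide Golgi-overlapping STING intensity by each cell's total. You want the moment when that fraction peaks, before LC3 puncta appear.

Now repeat the cytometry, dispensing C53 at that moment and leaving it on until the two-hour harvest. Don't wait until lipidation saturates, because C53 won't reverse it. Keep wells with agonist alone, C53 alone and both together.

Laboratories differ on whether this trapping occurs, so look at matching coverslips by confocal microscopy. With delayed C53, STING must enter and exit the Golgi, and lyso-pHluorin puncta, which report deacidification, should nearly vanish. If retained GFP still falls, you have pharmacological support for channel dependence.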